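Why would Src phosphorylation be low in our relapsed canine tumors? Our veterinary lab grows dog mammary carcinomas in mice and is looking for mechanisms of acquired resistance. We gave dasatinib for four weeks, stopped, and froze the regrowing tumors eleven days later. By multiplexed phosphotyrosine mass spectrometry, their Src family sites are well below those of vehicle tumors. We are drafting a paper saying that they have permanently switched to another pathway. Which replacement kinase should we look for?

Best answer: First check whether you are seeing the ordinary aftermath of treatment. Xenografts exposed to dasatinib for weeks can show reduced target phosphorylation one to three weeks later, whether or not they are regrowing. Eleven days is ample for plasma clearance, but it cannot establish a permanent switch.

Recalculate each site as log2(treated / mean vehicle) within its tumor line, using loading corrections from the immunoprecipitation supernatant. Run kinase enrichment on the decreased phosphoproteins. Then inspect Src substrates, including protein kinase C delta and delta-catenin, alongside DDR1 and the ephrin receptors. If these fall together, you have the pattern expected from prior dasatinib exposure. Make sure that differences in protein abundance, tumor size or immune infiltration do not account for it.

That pattern could reflect retained drug, lasting adaptation or a changed cell mixture, and none is established. To support permanence, measure dasatinib in the tissue and collect tumors at intervals extending well beyond three weeks. The evidence on duration is sparse and may not transfer to canine tumors. For now, report reduced phosphorylation eleven days after treatment.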